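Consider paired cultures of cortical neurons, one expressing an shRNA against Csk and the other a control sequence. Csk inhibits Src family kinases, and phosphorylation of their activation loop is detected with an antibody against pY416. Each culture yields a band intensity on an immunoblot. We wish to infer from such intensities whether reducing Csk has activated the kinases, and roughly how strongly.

Taking the lysate fold change as the answer can make substantial local activation look negligible. Let M be baseline pY416 near the plasma membrane, where Csk is recruited, and let I be the remainder. If knockdown multiplies only M by a, the lysate changes by

L = (aM + I)/(M + I) = 1 + f(a − 1), where f = M/(M + I).

When f is small, L stays near one. Dividing by unchanged total kinase does not help.

We must therefore sample M. Label intact cells with membrane-impermeable sulfo-NHS-biotin, quench, lyse in 1% Triton X-100, reserve an input, and capture on streptavidin. Omit SDS, since the unlabeled kinases are recovered only through association with surface proteins.

Blot both samples together and define R = pull-down pY416 / input pY416. With constant recovery and loading, knockdown R divided by control R equals a/L, which approaches a. Test these paired quotients against one. Uniform activation cancels out, so also report each signal.

Dilution is the probable explanation rather than a proven one. Check the recovery assumption by probing pull-downs for total Src and Fyn.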